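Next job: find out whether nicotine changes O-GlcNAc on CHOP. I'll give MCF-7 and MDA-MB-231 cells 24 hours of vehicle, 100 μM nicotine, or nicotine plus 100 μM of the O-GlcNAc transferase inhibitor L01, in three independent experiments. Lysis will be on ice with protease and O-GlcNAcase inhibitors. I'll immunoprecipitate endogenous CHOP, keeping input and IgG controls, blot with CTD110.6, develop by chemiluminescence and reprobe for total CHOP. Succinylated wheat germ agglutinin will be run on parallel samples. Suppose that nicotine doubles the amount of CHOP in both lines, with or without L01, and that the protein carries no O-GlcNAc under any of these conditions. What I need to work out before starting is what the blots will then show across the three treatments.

With no sugar on CHOP, any band in the glycan blots has to come from something else, so I wonder whether the probes could supply one. CTD110.6 can recognise other terminal GlcNAc structures, including truncated N-glycans during glucose starvation, and succinylated wheat germ agglutinin also binds terminal GlcNAc. But CHOP is a nuclear and cytosolic protein that does not pass through the secretory pathway, so it should lack those glycans too. Sugar-independent sticking could track protein amount, but that generally needs a heavily loaded band. Endogenous CHOP is scarce, even when doubled and immunoprecipitated, so I think a convincing false band is unlikely.

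The precipitating antibody is much more abundant, and its light chain at about 25 kDa runs close to CHOP at roughly 27 to 30 kDa. Any background from it should be constant across treatments and also appear in the IgG lane. An IgM-specific secondary will minimise it.

So I expect total CHOP, in inputs and non-saturated immunoprecipitates, to run at about 1:2:2 for vehicle, nicotine and nicotine plus L01 in both lines, with none in the IgG control. CTD110.6 and the lectin should show no CHOP-specific signal above background in any treatment, and so no rise with nicotine or fall with L01. Input lanes should still show many O-GlcNAcylated proteins, weakened by L01, confirming that the detection and inhibitor worked.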